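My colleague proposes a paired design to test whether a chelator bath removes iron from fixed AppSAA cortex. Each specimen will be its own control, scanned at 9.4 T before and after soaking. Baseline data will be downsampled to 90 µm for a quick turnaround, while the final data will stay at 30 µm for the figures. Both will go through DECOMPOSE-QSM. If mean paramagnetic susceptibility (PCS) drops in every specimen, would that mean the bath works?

Separated susceptibility components depend on voxel size as well as on the tissue. In fixed amyloid-model cortex at 9.4 T, going from 30 to 90 µm and rerunning DECOMPOSE-QSM raises mean PCS and lowers the diamagnetic magnitude, |DCS|. The baseline here will therefore read higher even if the bath does nothing. Pairing offers no protection, since every specimen changes resolution in the same direction.

The plan needs three changes:

1. Crop the post-soak k-space to 90 µm, keeping the field of view, exactly as for the baseline.
2. Put both time points through the same phase unwrapping, background removal, inversion and decomposition. Averaging the finished fine maps would bypass these stages.
3. Measure PCS and |DCS| in identical cortical regions, clear of large vessels and artifacts.

The two versions of each post-soak scan will show how much change resolution produces alone. PCS is not specific to iron, so pair any remaining drop with an iron assay. Approve the plan once the before-and-after comparison uses a single voxel size.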